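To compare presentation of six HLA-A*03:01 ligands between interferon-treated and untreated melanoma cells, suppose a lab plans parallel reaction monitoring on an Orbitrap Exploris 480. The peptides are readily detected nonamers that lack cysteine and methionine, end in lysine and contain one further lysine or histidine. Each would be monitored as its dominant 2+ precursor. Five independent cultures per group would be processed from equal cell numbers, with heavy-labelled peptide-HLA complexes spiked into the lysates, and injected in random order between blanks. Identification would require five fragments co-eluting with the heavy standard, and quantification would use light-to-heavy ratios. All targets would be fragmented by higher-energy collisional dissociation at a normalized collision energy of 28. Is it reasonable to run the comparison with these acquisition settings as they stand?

I need each peptide to give five usable fragments, and I need its light-to-heavy ratio to track the amount presented in both groups.

Equal cell numbers give me a per-cell comparison, so an interferon-driven rise in HLA counts as part of the effect. Heavy complexes added to the lysates go through capture, elution and ionization with the endogenous ones, which should cancel differences in recovery and suppression. Independent cultures, random order and blanks cover biological variation, drift and carryover.

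The setting I am taking most on trust is the single collision energy. A value of 28 is customary for tryptic peptides, and these are HLA ligands with two basic residues and only two protons. If both protons were tightly held, the backbone would fragment poorly and I could miss the five-fragment requirement. But the tight sequestration that causes this is mainly a property of arginine. The basic residues specified here are lysine and histidine, which release protons much more readily on activation. These nonamers should behave much like short tryptic peptides with a missed cleavage at lysine, and those fragment well at this energy. With eight backbone bonds and a basic C terminus, I expect a useful y series, plus b ions where the other basic residue lies towards the N terminus.

Could 28 still be below the optimum for one of them? It could, but light and heavy forms fragment alike, so that would cost signal without shifting the ratio. The peptides are readily detected, so I have little reason to chase extra sensitivity. A real fragmentation failure would also show plainly in the heavy standard and could not pass for an interferon effect.

Following only the 2+ precursor is safe for a similar reason, since any shift in charge distribution affects both forms equally. With no cysteine or methionine, the main routes for splitting signal among modified forms are absent. Interferon will change the background peptide pool, but high-resolution fragment detection and five transitions co-eluting with the standard should make interference recognizable.

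None of these risks gives me a reason to optimize peptide by peptide first. I would run the comparison as planned, using the 2+ precursors and a normalized collision energy of 28.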